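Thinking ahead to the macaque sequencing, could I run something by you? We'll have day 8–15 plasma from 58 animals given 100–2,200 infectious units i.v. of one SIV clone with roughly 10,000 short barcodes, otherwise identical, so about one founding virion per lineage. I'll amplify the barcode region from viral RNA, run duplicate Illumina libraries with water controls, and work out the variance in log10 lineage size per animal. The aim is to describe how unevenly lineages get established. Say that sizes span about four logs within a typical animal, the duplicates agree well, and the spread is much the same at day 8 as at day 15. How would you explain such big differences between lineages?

The telling detail is that the spread doesn't widen between days 8 and 15. If the barcodes themselves changed fitness, the differences would keep compounding, and growth rates unequal enough to open four logs by day 8 would add roughly three more over another week of growth. You see nothing like that, and the duplicates argue against library noise.

So the differences arise early and are then carried along as lineages grow at similar rates. With single founders, chance matters greatly: which cell gets infected, how soon it produces virus, how much it makes, and how many targets are nearby. Your variance is a reasonable measure of that uneven establishment.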